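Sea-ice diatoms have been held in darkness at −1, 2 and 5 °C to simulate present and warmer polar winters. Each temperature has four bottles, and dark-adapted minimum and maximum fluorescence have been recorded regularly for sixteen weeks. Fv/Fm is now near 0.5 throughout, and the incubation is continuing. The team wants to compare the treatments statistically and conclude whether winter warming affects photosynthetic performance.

Run rapid light curves at every remaining sampling, and compare photophysiology among temperatures only at time points with measurable electron transport. The reason follows from how the signals arise.

After a fixed dark period of five minutes or more, functional photosystem II centres are open and fluorescence is at its minimum, Fo. A saturating flash closes them, raising it to Fm. Suppose N similar units contribute, each emitting f₀ when open and fₘ when closed. Then

Fv/Fm = (Fm − Fo)/Fm = (Nfₘ − Nf₀)/(Nfₘ) = 1 − f₀/fₘ.

N cancels, so a small remnant can score like a whole population. Nor does one flash test whether electrons can keep moving downstream. Three treatments at 0.5 could therefore all be active, all be inactive, or differ greatly.

Continuous light supplies the missing test. If electrons cannot move on, centres stay closed and the fluorescence F approaches the flash-induced maximum Fm′. The operating yield, Y = (Fm′ − F)/Fm′, then approaches zero. Multiplying by irradiance E, and assigning half the light to photosystem II, gives relative transport:

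rETR = 0.5 × Y × E.

Measure this on the sample just used for Fv/Fm, over nine 20-second steps extending to saturation for fresh diatoms. Fit any measurable response to rETR = E/(aE² + bE + c). The derivative vanishes at E = √(c/a), so rETRmax = 1/(b + 2√(ac)). Compare this with starting values if any exist. With no response, verify the instrument against a filtered blank and active algae, and record transport as undetectable.

Alongside, count cells with and without pigment and note collapsed or chytrid-bearing ones, remembering that pigment does not demonstrate flow. To distinguish dormancy from death, follow the curves for at least a week under favourable conditions.

How readily diatoms develop this mismatch is uncertain, and the paired measurements will show it. The sixteen weeks already logged establish only that variable fluorescence persisted.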